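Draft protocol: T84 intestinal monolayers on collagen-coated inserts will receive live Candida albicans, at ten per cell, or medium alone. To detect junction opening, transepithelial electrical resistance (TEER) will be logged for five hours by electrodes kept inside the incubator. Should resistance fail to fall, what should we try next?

Comments: Cooling during readings is the usual suspect, but these plates stay in the incubator. More important, the control lacks the entire agent, so any effect of merely carrying it gets mixed with its specific action. In fly neurons, even a silencing RNA with no target can activate an energy sensor, possibly by occupying the silencing machinery.

Here the cargo is yeast. On Caco-2 cells, live yeast raise TEER nonspecifically for about six hours, possibly by piling up, and can hide opening junctions. T84 may behave likewise, so steady or rising readings would not prove the barrier sound.

1. Repeat with 1 mg/mL apical Lucifer Yellow, reading basal fluorescence from time zero, hourly, for at least seven hours.
2. Include a harmless yeast and a low dose. A shared, dose-dependent rise would suggest the artifact.
3. Judge leakage by dye gain over controls, checking cell survival alongside.
4. Rely on TEER only for cell-free treatments.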